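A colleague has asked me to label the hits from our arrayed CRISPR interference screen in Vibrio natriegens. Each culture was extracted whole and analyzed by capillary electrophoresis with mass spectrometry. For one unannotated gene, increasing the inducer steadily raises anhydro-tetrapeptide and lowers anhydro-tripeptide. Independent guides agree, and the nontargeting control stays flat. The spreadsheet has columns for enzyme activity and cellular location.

The dose response convinces me that the gene matters, but what would I be titrating? It could be cytoplasmic L,D-carboxypeptidase activity. It could equally be the tripeptide content of the wall, set by a periplasmic L,D-transpeptidase and passed on to everything the wall sheds. More guides would simply reproduce that ambiguity.

I will search the electropherograms for UDP-MurNAc-tetrapeptide, first making sure that we detect the pentapeptide precursor. If the tetrapeptide form climbs with induction while the pentapeptide form declines, untrimmed stems are reaching Mpl, which favors the carboxypeptidase. Its absence is weaker evidence, since knockdown is partial and this Mpl might reject tetrapeptides.

I also want muramidase profiles of walls from induced and control cultures. Dwindling 3-3 bridges and tripeptide stems would favor the transpeptidase. Then I will put the targeting and control guides into an ampG deletion strain and measure pellets and spent medium. Once fragments cannot enter the cytoplasm, silencing an enzyme there should stop affecting anhydro-tetrapeptide.

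I cannot assume these signatures transfer perfectly to this species. Both columns will read "unresolved" until the results converge.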